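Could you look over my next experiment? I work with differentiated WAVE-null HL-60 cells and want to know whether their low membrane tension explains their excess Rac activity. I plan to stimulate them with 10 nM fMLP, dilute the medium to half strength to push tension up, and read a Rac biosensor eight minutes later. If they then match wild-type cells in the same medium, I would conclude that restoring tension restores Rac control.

Expect the rescue, but it won't show that tension rose. These mutants roughly double in volume at that dilution with no detectable lasting increase in tether force, despite starting low. Results differ between labs, so test yours.

Measure volume and tether force in the same cells before dilution and through your eight-minute readout. Include an isotonic sham and a treatment known to change force. Pursue the tension explanation only if force climbs clearly above sham, and then control for other osmotic effects. Otherwise, report a rescue by hypotonic treatment.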